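A stock adopted for one property brings the rest of its history with it. The wheat line 1AL6 is used for mapping because one chromosome is visibly shortened. Yet some of the supposedly absent DNA persists, possibly elsewhere in the genome, and is assigned to the wrong place.

HepG2 liver cancer cells hold the opposite surprise. They nearly lack RNA for the usually widespread enzyme NSD1, so changes seen after silencing it are probably noise or side effects. Neither stock contains quite what its users assume.

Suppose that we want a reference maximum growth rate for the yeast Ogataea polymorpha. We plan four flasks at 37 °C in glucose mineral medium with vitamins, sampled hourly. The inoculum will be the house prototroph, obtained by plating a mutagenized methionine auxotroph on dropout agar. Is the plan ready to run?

Again a stock is presumed normal in an unmeasured respect, and any shortfall will be charged to the experiment. Colonies on dropout agar, like a shortened chromosome, prove less than they seem to. Methionine synthesis might be weak, as NSD1 expression is, making our reference too low.

This is unproven here, but established for histidine in Pichia X-33. That nominal wild type carries defective His4 (C557G) and over 70 other mutations from GS115. Its maximum rate requires histidine in preculture and culture, and wild-type values should come from Y-11430 (CBS7435). Accordingly, first sequence our restored marker and compare no, normal and double methionine, precultures included. Supplement if the rate rises, and take the reference from an unmutagenized ancestor.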